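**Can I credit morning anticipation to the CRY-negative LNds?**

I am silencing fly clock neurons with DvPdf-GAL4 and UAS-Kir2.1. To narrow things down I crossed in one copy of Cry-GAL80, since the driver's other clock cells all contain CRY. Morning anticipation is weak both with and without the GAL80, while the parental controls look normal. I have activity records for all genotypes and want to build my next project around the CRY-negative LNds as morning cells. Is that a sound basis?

**Best answer:** Not yet, because you are probably still silencing PDF neurons. GAL80 works by binding GAL4, and repression varies with driver and cell type, so containing CRY does not guarantee removal. With DvPdf-GAL4, one Cry-GAL80 copy removes the fifth s-LNv and the CRY-positive LNd. It spares the PDF-positive s-LNvs and apparently the CRY-negative LNds. That pattern rests on qualitative imaging, so check yours with GFP and anti-PDF beside siblings lacking GAL80. Then add Pdf-GAL80, confirm that PDF cell bodies and projections go dark, and repeat the behaviour before crediting the LNds.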